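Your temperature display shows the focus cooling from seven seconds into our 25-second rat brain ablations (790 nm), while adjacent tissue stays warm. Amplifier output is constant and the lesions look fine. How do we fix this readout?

The focus is almost certainly still hot, and the display is most likely misreading coagulation as cooling. Photoacoustic thermometry assumes that amplitude rises linearly with temperature while the tissue otherwise stays the same. Above roughly 50 °C, that calibration fails. Coagulated brain scatters more, probably starving the core of light, so its signal can fall while heating continues. The cooler surroundings still read warm.

I would change the readout as follows:

- Stop showing a pixel's temperature once it reaches about 50 °C.
- If it rises and then shows a sustained fall with the power on, display it as "probably coagulated", with no temperature, for the rest of the run.
- Report the turn at seven seconds as probable lesion onset. For a rough boundary, average in shells around the focus and find the outermost with an interrupted rise.
- Estimate later core temperatures with a bioheat model fitted to the first few seconds and the valid rim, and label them as modelled.

Coagulation doesn't lower the signal in every setup, so check the flags against your sections and compare a fully cooled frame with baseline. A lasting focal change supports coagulation. If the drop is abrupt or flickering, with broadband emissions or a bright B-mode spot, bubbles are probably contributing, so reduce the power. If the spot merely moves, track it, since heating alters sound speed.

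Try the flagging on your saved runs first, and leave the exposure alone if the lesions are what you want. For a measured peak temperature, use a fine thermocouple in a test run, reading just after switch-off to reduce the viscous heating artefact.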